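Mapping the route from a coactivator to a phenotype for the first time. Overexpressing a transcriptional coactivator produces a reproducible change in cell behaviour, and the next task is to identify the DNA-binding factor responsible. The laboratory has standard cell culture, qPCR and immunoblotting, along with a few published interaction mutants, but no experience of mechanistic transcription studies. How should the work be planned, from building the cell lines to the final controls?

Use the interaction mutants to nominate a partner, then test it by knockdown. Build doxycycline-inducible lentiviral pools carrying tagged wild type, each mutant and empty vector. Titrate doxycycline (10 to 1,000 ng/mL) to match protein levels, and confirm nuclear localization.

Compare the phenotype and qPCR of known targets, sampling RNA at 6 to 24 hours. A mutant losing both implicates only the mutated region, even if co-immunoprecipitation confirms lost binding, because one surface can serve several partners. If none fails, use RNA-seq and motif enrichment to find candidates.

Next, deplete the candidate in the wild-type and empty-vector pools with two independent siRNAs, covering expressed paralogs, and rescue with a resistant cDNA. If its targets fall but the phenotype persists, look for another partner using that surface. Finish with ChIP-qPCR and a reporter with intact or mutated binding sites. Include uninduced, non-targeting and IgG controls across three independent experiments, checking that knockdown doesn't simply make the cells sick.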